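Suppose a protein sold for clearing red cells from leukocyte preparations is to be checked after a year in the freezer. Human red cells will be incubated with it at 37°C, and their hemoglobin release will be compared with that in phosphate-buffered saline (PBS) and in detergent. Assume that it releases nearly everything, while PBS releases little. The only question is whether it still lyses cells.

Write the protein's reading as T = B + L, where B is background with protein present and L is the protein's own lysis. Subtracting the PBS reading P gives T − P = L − (P − B).

Human red cells reportedly lyse in PBS alone, apparently less with albumin, so P − B might be positive and cancel a small L. Readings near PBS therefore call for an albumin baseline too.

Here T − P is already large, and any B below P only makes L larger. Use the PBS control and record that the protein still lyses cells.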